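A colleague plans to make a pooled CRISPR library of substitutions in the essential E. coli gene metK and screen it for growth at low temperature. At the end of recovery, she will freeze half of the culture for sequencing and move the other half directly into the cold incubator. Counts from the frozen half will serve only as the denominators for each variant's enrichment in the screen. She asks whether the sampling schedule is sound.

The schedule is sound. Sequencing straight after recovery causes trouble when detection is taken to mean that an essential gene tolerates an edit, because some detected edits vanish with further growth. For that purpose, the default is to grow all libraries for about 15 more generations before making calls.

Her counts, however, are only an input baseline, and the library enters the screen immediately. The recovery sample records exactly what went in, whereas a passaged sample would describe a different population. She should sequence the frozen half as planned.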